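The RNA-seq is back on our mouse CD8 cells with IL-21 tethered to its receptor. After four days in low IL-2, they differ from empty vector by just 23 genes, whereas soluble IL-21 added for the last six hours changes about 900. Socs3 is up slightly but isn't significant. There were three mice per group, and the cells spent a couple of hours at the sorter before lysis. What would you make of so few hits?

The fusion probably gives little sustained signal, but a six-hour pulse exaggerates the gap. I'd consider these explanations in order:

1. The fusion signals weakly or is poorly displayed, which fits the marginal Socs3. Compare surface and total staining, and revise the leader or linker accordingly.
2. The cells have adapted over four days. The fair comparator is four days of soluble IL-21.
3. Short-lived transcripts decayed during sorting, though 900 hits argue against this if that group was sorted too. Keep cells cold and sort into lysis buffer.

First, test those 900 genes for enrichment in your ranked fusion results, since three mice can miss modest shifts. Then measure pSTAT3 in cells fixed straight from culture, with and without an IL-21 pulse. A flat baseline with a normal response suggests an inactive fusion, while a blunted response suggests adaptation.

If you rebuild, include lower-affinity IL-21 variants across several linkers, since a tightly binding tethered ligand may drive its receptor's degradation. That is untested for IL-21, so select on sustained signaling and function.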